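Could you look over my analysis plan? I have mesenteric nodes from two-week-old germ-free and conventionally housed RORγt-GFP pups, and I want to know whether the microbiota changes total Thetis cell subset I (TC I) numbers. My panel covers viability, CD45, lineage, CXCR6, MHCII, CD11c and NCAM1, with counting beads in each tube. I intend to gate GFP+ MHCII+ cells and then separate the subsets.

Take GFP out of the gating hierarchy and count every lineage-negative, MHCII-high, NCAM1+ cell. TC I make so little RORγt that a GFP requirement can discard nearly half of them at this age and site. Switching to RORγt fate mapping would leave most of that loss in place.

Starting with live CD45+ singlets, select lineage-negative, CXCR6−, MHCII-high cells. Then draw the NCAM1 gate from a fluorescence-minus-one tube to separate TC I from conventional dendritic cells. Multiply those events by beads added over beads acquired, and divide by the fraction of the suspension stained.

Only then look at GFP, using a reporter-free pup for the cutoff. Record the total and both GFP fractions per animal. Avoid applying a fixed correction to GFP+ counts, since colonisation might shift RORγt expression without adding or removing any cells.

Expect half or slightly more to be GFP+ in conventional pups. That estimate comes from a single reporter, age and site, so check your GFP− cells for AIRE or, better, sort and sequence them.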